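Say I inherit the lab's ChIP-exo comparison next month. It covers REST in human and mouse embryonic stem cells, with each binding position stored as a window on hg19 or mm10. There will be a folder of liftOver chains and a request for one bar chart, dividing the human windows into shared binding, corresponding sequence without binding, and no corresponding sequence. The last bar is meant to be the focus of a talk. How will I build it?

The last bar needs more than the chains in that folder. ChIP-exo locates binding more sharply, but finding the mouse counterpart still depends on an alignment. For conventional REST peaks, liftOver and the EPO multispecies alignment each leave about three in ten unplaced, while only about half that many fail both. My windows could be affected too, so I want two failures before I put anything in that bar.

My order of work will be this.

1. I'll get EPO release 73, which matches hg19 and mm10, and use an identical window file for both searches.

2. I'll run liftOver with minMatch at 0.1.

3. I'll extract each window from EPO and accept it if even one human base lines up with an actual mouse base.

4. I'll mark each window as placed by both, by one or by neither. Similar totals from the two searches won't tell me whether they found the same windows, so I must compare identifiers.

5. Nobody has established how reliable the lone placements are, so I'll audit a few hundred liftOver failures alongside some successes, using 10% aligned for each source. If lots of failures map between the expected genes and the doubly placed windows agree, the union stands. If only a handful map, I'll use liftOver by itself. If coordinates conflict or genes fall out of order, I'll make the cutoff stricter. If the audit can't be done, I'll show the union with lone placements shaded as uncertain.

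6. I'll intersect accepted mouse positions with the mouse binding windows. One base of overlap puts a window in the shared bar, and no overlap puts it in the unbound bar.

For the final bar I'll compute 1 − (A + B − C)/N, with A liftOver successes, B EPO successes, C joint successes and N windows altogether. I'll label it "not placed by either alignment".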